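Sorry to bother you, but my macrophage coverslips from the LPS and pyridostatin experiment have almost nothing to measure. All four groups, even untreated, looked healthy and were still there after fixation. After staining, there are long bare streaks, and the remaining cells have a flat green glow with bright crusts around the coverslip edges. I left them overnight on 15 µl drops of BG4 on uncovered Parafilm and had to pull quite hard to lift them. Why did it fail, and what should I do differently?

Your coverslips almost certainly dried out overnight. An uncovered 15 µl drop evaporates, depositing antibody and salts as bright crusts and a flat glow. It also sticks the glass to the Parafilm, so pulling tore off strips of cells. That explains why all four groups looked fine until staining.

Next time, put the Parafilm in a sealed box lined with wet paper towel and keep it level at 4 °C. Use about 40 to 50 µl for a 12 or 13 mm coverslip, or 100 µl for an 18 mm one. If BG4 is scarce, 25 to 30 µl under a small coverslip for one hour at 37 °C is a good alternative, still in the humid box.

Before lifting, pipette about 200 µl of PBS at the edge and let the coverslip float up, so it comes away without resistance. Wash gently and keep the cells wet throughout. If you still lose cells, stain face up in a sealed 24-well plate with about 250 µl per well.

I wouldn't quantify this batch, since dried antibody rarely washes off and the remaining cells may be unrepresentative. Any spare fixed coverslips kept in PBS should be usable. Try one untreated coverslip and a no-primary control first, and repeat the full experiment once you see an intact cell layer with nuclear foci only in the BG4 sample.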